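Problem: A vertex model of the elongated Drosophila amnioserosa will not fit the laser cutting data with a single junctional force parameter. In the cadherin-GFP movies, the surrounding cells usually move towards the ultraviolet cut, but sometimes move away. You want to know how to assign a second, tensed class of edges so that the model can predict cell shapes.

Remedy: Rule out nuclear damage before adding that class. In these flat, overlapping cells, nuclei often lie under junctions, and hitting one is associated with outward movement that resembles tension. Cadherin alone cannot reveal this, so mark the outward cases as unexplained and possibly artefactual. Repeat with histone-RFP added, taking stacks through the nuclei before and after firing. Because the link is only a correlation, cut both over and away from nuclei and score hits blind to direction. Fit the model to cuts that spared nuclei, and consider tensed edges only if some of those still move outward.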